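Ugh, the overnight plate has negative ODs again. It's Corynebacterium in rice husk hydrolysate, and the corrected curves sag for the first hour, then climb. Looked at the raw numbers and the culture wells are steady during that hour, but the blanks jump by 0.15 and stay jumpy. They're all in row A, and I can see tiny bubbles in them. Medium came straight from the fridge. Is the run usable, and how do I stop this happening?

Yes, the run is very probably usable, because the fault is in the blanks. Cold medium releases dissolved gas as it warms, and the bubbles scatter light. Subtracting that extra 0.15 from steady culture wells gives you both the sag and the negative values.

To rescue it, replace the point-by-point correction with one constant, the median of the blanks' first readings before they jumped. If those are already affected, read the same batch of medium at room temperature, using the same volume and plate type. Replot and check that the curves start near your expected inoculum OD and that replicates agree, dropping any culture wells with abrupt spikes or steps. Note the changed correction in your records.

A constant blank won't capture any darkening or precipitation of the hydrolysate overnight, so look for drift in any blank that escaped the bubbles. Final ODs and strain comparisons should hold up well. Lag and early growth rates are more sensitive to the blank, so shift it by 0.02 either way and see whether your conclusions change.

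Next time, hold the medium at growth temperature for 30 to 60 minutes with the cap loosened, longer for a large bottle, and swirl it before plating. Reverse pipette so you don't blow air into the wells, then inspect the plate and pop any bubbles with a sterile needle. Preheat the reader too, and use a warm lid to limit fogging.

Move the blanks out of row A, since edge wells warm first and evaporate most. Scatter about six among the inner wells, use their median, and fill the perimeter with sterile water. Watch the raw readings for the first hour before you leave it overnight.

If bubbles persist, degas the warm medium under vacuum for a few minutes before inoculating, and spin the filled plate briefly. If the blanks climb smoothly without bubbles, suspect precipitate, and filter the hydrolysate after its final pH adjustment.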